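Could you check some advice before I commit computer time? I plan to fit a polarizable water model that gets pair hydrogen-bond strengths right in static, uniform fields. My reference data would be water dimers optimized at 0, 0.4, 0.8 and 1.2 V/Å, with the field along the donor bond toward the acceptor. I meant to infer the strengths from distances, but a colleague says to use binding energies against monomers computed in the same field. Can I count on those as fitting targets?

Yes. That energy measures the pair's stability in the field and removes the stabilization the molecules would get on their own. It also captures a gain your distances would miss. Water dimer binding grows above about 0.5 V/Å, while the hydrogen-bond length stays almost constant across your range. Strengths inferred from length would teach your model that the field hardly matters.

At each field, optimize the dimer and a free water molecule with its dipole aligned to the field. CCSD/aug-cc-pVTZ geometries with CCSD(T) energies extrapolated to the complete basis set limit will serve. Your target is D(F) = 2E_water(F) − E_dimer(F). Reusing the zero-field monomer energy would build each molecule's own stabilization into your pair attraction.

Because D includes deformation and reorientation costs, also calculate the interaction energy at 0 and 1.2 V/Å, using same-field monomers frozen in their dimer geometries and orientations. If the trends agree, D is enough. If they differ, report both, with D describing overall stability and the interaction energy describing the contact.

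Then compute D the same way in your model and fit it to the four targets, keeping the distances as targets for geometry.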